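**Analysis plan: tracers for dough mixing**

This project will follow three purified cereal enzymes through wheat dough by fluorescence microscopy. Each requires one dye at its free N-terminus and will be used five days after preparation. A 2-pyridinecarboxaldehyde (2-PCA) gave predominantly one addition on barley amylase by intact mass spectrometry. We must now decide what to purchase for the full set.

We will screen every enzyme against several 2-PCAs and a triazolecarbaldehyde, because attachment site and lifetime vary with the pairing. Mass alone cannot locate a dye, and 2-PCAs can bind persistently beyond the terminus and lysines, at an unknown frequency. Multiple additions surviving dialysis will trigger tandem mass spectrometry of the digested, singly labeled fraction, or rejection of the reagent. Retention will be measured under dialysis at storage and mixing temperatures, and against 1,000 equivalents of dipeptide. Each enzyme's reagent will be chosen by correctly positioned single dye remaining on day five.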